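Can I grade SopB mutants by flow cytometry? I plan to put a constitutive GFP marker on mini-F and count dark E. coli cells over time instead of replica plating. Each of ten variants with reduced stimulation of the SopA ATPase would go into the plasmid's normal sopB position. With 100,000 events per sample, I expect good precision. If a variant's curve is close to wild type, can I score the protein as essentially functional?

No. You would have a precise measurement of what the plasmid tolerates. In E. coli mini-F, poorly stimulating SopB variants cause little extra loss from their normal position, however you count the cells. The same variants raise loss hundreds of times when sopAB is expressed from another plasmid at around ten times the native level, while wild type remains stable. Driving the operon constitutively on the mini-F does not bring out the difference.

Keep your constructs and build a parallel series. Place each sopAB, Shine-Dalgarno sequence included, under the lac promoter on a low-copy pSC101 vector. Put your GFP marker on a mini-F that has sopC but no sopAB and no functional ccdB. Bring the two together in a LacI-free host such as MC1061, which gives the expression you want. Make sure the marker cassette doesn't bring lacI along, because the window is narrower with LacI and lower expression.

Grow starters with both antibiotics. Dilute into M9 plus 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine, beginning at 37°C, and select only for the pSC101 vector from then on. Run your original constructs in the same medium without antibiotic. Sample at intervals, tracking generations from growth and dilutions.

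Set gates with plasmid-free cells and cells kept under selection. GFP takes a few divisions to dilute out after plasmid loss, so fit the straight portion of a plot of ln(fluorescent fraction) against generations. For slope s, loss per generation is 1 − exp(s). Run at least three independent assays, with wild type in both layouts and a partition-free control, and check Sop expression by immunoblotting SopA.

Report your original curves as the stability of mini-F carrying each mutation, and grade the ten proteins on the slopes from the two-plasmid series.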